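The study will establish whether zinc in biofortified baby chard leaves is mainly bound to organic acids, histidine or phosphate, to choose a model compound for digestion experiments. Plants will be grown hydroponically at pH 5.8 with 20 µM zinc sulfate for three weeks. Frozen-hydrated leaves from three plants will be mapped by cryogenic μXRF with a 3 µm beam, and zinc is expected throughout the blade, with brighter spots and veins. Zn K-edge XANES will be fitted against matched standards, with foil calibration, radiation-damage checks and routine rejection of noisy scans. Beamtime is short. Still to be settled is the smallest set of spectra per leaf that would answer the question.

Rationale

The number of spectra depends on what "mainly bound" requires, which here is the share of total leaf zinc held by each ligand class. Changes during preparation could distort that share, but frozen-hydrated measurement limits redistribution and ligand exchange, and beam damage is already checked. Similarity among the standards is another limit, since carboxylate and phosphate both bind through oxygen. Their usual coordination geometries differ, however, so matched standards should distinguish a dominant class even if minor fractions remain uncertain. Three plants grown in one controlled solution are likewise reasonable for so coarse a choice.

The more serious issue is where the spectra come from. With a 3 µm beam and little time, the natural targets are bright spots and veins. Yet brightness reports local zinc per unit area, whereas digestion acts on the whole leaf. For illustration, spots ten times brighter than their surroundings but covering 2% of the blade would hold only about 17% of its zinc. Such spots could be phosphate deposits while most zinc sits with organic acids in dim mesophyll vacuoles. Adding a few mesophyll points would not reliably fix this, because routine rejection of noisy scans would preferentially discard them. Clean, reproducible fits could then select the wrong compound.

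Separate spectra from spots, veins and background could be weighted by their mapped zinc totals, but that requires several points per class. Averaging during acquisition is cheaper. A broad beam, or a sweep across the blade, weights each region approximately by its zinc content, and zinc fluorescence escapes a thin hydrated leaf with only modest attenuation.

The plan is therefore one spatially averaged XANES spectrum per frozen leaf, three in total, collected over an area containing lamina and veins in their natural proportions. Repeat scans will be merged until the fit is stable, with exclusion only for artifacts or damage and never for low counts alone. Hotspots may prove chemically typical, but this design is very likely to identify any dominant class either way.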